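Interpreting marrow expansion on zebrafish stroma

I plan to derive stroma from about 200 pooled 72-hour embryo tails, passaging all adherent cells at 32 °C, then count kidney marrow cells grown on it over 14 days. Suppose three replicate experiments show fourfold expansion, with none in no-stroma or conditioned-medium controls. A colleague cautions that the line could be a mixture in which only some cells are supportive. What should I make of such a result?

Stromal co-culture was developed with mammalian marrow, originally using mixed adherent layers of fibroblasts, fat cells, endothelium and macrophages. It never required a pure population. It relies on the layer containing enough supportive cells, remaining healthy at a temperature the blood cells tolerate, and being distinguishable from the cells you count. Your material plausibly meets those conditions: the 72-hour tail contains the caudal haematopoietic niche, and zebrafish cells can be cultured at 32 °C.

Your colleague may well be right that the line is mixed. However, if only a fifth of its cells were supportive, the layer would still have produced fourfold expansion. Inactive neighbours could dilute the effect but would not create it. Heterogeneity would matter if you attributed support to a particular cell type from bulk expression data, or if the supportive fraction declined with passage. Neither undermines the expansion at the passages you tested.

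The counting assumption deserves a brief check, because shed stroma would be absent from both controls. To account for the whole increase, though, it would have to contribute at least three times your marrow input and be mistaken for blood cells. That is unlikely with an intact monolayer of much larger, adherent cells. A stroma-only harvest or fluorescent donor marrow would settle it, and would also reveal any surviving embryonic blood cells.

I would take the result as good evidence that your line, as a population, supports about fourfold net expansion of kidney marrow cells. The failure of conditioned medium suggests a need for contact, matrix, or short-lived or locally concentrated factors, which a transwell comparison would help separate. The counts alone do not establish stem cell expansion. Freeze stocks at the tested passages and carry on, cloning the line only if you want to identify which cells provide the support.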